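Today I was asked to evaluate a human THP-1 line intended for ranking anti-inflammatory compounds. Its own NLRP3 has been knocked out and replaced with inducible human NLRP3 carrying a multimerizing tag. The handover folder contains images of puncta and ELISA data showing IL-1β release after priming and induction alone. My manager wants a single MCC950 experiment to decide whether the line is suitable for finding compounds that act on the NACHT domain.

A quick negative could make me reject a useful line. Forced clustering can leave wild-type NLRP3 resistant to MCC950 despite pretreatment, probably by loosening its closed conformation, while signaling still depends on NACHT. That evidence comes from mouse fusions, so I cannot assume it holds here. I will titrate MCC950, oridonin and CY-09 against vehicle, using doses that spare a trimerized pyrin domain, and verify MCC950 on nigericin-stimulated parental cells. If the other drugs work and a Walker A mutation stops secretion, the line depends on NACHT whatever MCC950 does.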